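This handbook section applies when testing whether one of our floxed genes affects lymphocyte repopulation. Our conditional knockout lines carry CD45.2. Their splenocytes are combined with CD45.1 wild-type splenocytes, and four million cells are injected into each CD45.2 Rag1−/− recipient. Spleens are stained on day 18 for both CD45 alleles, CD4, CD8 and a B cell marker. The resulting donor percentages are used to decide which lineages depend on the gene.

1. Set up a wild-type CD45.2 versus wild-type CD45.1 group every time, preferably using littermates of the knockout. The interpretation rests on this group. CD45.1 CD8+ T cells can win by two- to tenfold with no gene deleted, which can imitate a defect or hide an advantage. CD4+ and B cells stay level under this bias and cannot serve as controls for it.

2. Give both groups the same competitor suspension, and match hosts, sex, dose and harvest day. Otherwise the control may measure a different bias from the one acting on the knockout.

3. Stain each mixture before injection and record R = CD45.2/CD45.1 for every lineage. Equal splenocyte counts do not guarantee equal CD8+ counts.

4. Calculate L = log2(R at harvest/R at input) for each recipient and lineage. Background alone can put CD8+ values around −1 to −3.3, so testing against zero does not test the gene.

5. Subtract mean control L from mean knockout L, and report a confidence interval with experiment as a block. This removes the background contribution if it multiplies the gene's effect.

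6. Base group sizes on our own controls, and never apply a fixed correction. The bias varies, and the evidence is confined to one laboratory, one tissue and one time point. Do not assume that different hosts remove it. Marrow chimeras have other biases and need their own baseline.

7. Confirm any effect by exchanging markers, or by putting same-marker knockout and wild-type cells into separate hosts. A true effect follows genotype, although separate hosts can miss defects that require competition.

8. Obtain absolute counts and measure division and death before writing about expansion, because ratios can move without net growth.

9. If step 1 was omitted, label the skew as confounded with congenic background, however consistent it is. Record level lineages as showing no detectable effect in this assay.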